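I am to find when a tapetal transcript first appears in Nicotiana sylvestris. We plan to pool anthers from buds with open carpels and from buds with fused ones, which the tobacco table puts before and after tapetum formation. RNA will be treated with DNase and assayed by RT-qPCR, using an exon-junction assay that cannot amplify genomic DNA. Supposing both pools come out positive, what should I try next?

Genomic carryover is the obvious suspect, but this assay cannot see it.

What bothers me more is that I would be naming the contents of a tube after the look of a different organ. If that look lasts a long time, specimens on either side of a brief transition get the same label. In short-day Xanthi tobacco, carpels stay unfused for about two days after the inner tapetum appears. Should this species behave similarly, my early pool would already contain tapetum, and I might claim that the transcript precedes the tissue. I can only suspect that here, since the timing may differ.

So my next job is to test whether open carpels specify an anther stage at all, given that they don't in tobacco. I'll section a graded series and record four things per bud: pistil length, fusion, inner tapetum and outer tapetum. Pistils under 3 mm get measured in sections, and tips count as fused only when their epidermises are no longer distinct. If open carpels occur both with and without an inner tapetum, I'll drop that criterion and rebuild the pools from pistil lengths clearly below and above its appearance.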